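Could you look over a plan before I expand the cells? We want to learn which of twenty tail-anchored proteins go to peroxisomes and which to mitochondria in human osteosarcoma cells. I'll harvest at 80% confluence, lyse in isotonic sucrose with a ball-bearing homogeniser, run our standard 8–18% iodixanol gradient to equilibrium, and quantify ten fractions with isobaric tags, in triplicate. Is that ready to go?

Your whole answer rests on one pair of compartments, sorted by one physical property. However good a separation is overall, two things that are alike in that property will travel together, even if they differ greatly in some other way.

Your gradient sorts by density, and in osteosarcoma cells peroxisomes and mitochondria can run close together on 8–18% iodixanol. A protein confined to one could then seem to belong to both. Their sizes differ more promisingly: roughly 0.4–0.8 µm for peroxisomes and 0.4–2.5 µm for mitochondria. Other things being equal, twice the diameter means four times the pelleting rate.

After gentle lysis, finely stepped differential centrifugation can resolve this pair better than your gradient, probably for that reason. The pellets will be mixtures, but you need only reproducibly different profiles. Keep your lysis, clear unbroken cells at 200 × g, and collect nine pellets at rising force, ending near 120,000 × g. Keep the supernatant as fraction ten. Quantify each replicate in one multiplex and normalise each profile to sum to one.

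Results are mixed between laboratories, so first blot a pilot of each method for markers of both organelles. Include an endoplasmic reticulum marker, since many tail-anchored proteins go there and pelleting separates it only weakly from peroxisomes.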